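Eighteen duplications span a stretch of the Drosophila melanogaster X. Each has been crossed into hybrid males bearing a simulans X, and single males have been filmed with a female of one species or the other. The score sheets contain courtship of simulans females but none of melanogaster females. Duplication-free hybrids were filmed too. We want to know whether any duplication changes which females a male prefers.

Model courtship probability as p = v × a, where v is a line's vigor and a is its acceptance of the target. If redundant cues hold a near zero for melanogaster females, overriding one changes nothing visible. F1 females present weaker cues, letting a vary, so test them alongside simulans females after checking that they are sometimes courted.

Carriers have lower v, which confounds comparisons with duplication-free males. Within a line, however, D = p(F1) − p(simulans) = v × [a(F1) − a(simulans)], whose sign is independent of vigor. Seek significantly positive D, using the other lines as the reference.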